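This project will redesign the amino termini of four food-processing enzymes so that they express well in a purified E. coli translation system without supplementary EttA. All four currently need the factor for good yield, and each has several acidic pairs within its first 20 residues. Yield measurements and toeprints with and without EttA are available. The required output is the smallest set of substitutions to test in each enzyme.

Substitutions will be chosen after the sites of action are mapped. No pair will be dismissed because the existing gels lack a band there, since destabilised ribosomes may leave the transcript undetected. Nor will every pair be changed permanently, as only some cause dependence.

**Additional data.** Wherever no stall is visible, native and pair-neutralised templates, carrying asparagine or glutamine replacements, will each receive buffer, active EttA or ATPase-deficient EttA-EQ2. The mutant can retain ribosomes at otherwise invisible sites despite arresting some at initiation. Proteins will start at 5 µM, with EQ2 reduced if only start-codon signal appears. Gels will include retapamulin markers, ribosome-free controls and ladders.

**Site calls.** Candidates are buffer bands cleared by EttA and internal bands revealed by EQ2. Either must disappear on the identically treated neutralised template. P sites will be assigned 15–16 nucleotides upstream.

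**Design decisions.** Acidic residues at or beside each site will be substituted singly in reporters. Because support for trapping is limited and qualitative, designs will be ranked by yield without EttA, rather than band strength, and then checked for enzyme activity.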